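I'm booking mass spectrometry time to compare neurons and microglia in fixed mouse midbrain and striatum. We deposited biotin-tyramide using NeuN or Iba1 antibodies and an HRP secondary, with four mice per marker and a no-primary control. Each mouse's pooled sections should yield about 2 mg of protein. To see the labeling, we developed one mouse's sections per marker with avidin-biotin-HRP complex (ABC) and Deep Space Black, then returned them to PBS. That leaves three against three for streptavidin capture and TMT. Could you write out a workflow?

A three-against-three result would omit two usable mice and carry confidence intervals roughly 30% wider than necessary. Sections developed this way can still be extracted and enriched after hot SDS lysis. Heat and detergent probably strip avidin from the covalently bound biotin, although that mechanism has not been established. Run four against four.

1. Check your records for the work already done. All tissue should have had the same biotin-tyramide treatment, titrated for contrast from around 3 µM, followed by an hour in 3% hydrogen peroxide and washing. The developed sections should then have had 30 minutes of ABC, a wash and chromogen. Staining one mouse on each side keeps the comparison balanced.
2. Finish imaging and retrieve the black sections from PBS.
3. Keep each mouse and the control in separate tubes. Sonicate in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and hold at 99 °C for 60 minutes. Do not soften this step, because milder extraction is untested.
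4. Spin out debris, equalize protein, reduce and alkylate. Bring SDS down to 2%, capture on streptavidin, wash and digest on the beads.
5. Randomize the digests to separate TMT channels, flagging the two stained ones.
6. Use principal component analysis and a clustered heatmap to see whether each flagged sample sits with its cell type. Also compare raw channel totals, and ask whether stained-to-unstained log ratios exceed those among unstained mice.
7. Retain both if they agree. If they are consistently displaced beyond that variation, add a staining term to the model or remove them.

Take the checks seriously, since the supporting evidence is limited to technical replicates and cannot rule out small changes in particular proteins. If you later change chromogen, mount permanently or scale far down, test stained against unstained material first.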